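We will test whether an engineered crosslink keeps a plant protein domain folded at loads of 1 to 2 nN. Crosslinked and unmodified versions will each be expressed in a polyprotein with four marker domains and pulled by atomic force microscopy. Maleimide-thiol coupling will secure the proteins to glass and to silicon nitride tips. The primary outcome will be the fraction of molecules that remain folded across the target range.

Counting every trace without an unfolding event as a success would overstate protection, because a tether that detaches early never tests the domain. Our main safeguard is therefore a pickup that reaches high force.

Both versions will use the reversible Fgβ/SdrG handle. In bench experience with GB1 and Cpe0147 C1 polyproteins on these anchors, it exceeds 2 nN, whereas covalent SpyTag/SpyCatcher pickup peaks lower. That comparison also involves different polyproteins and tip proteins, and our plant domain lies outside it, so a pilot will check the attainable range.

Only single tethers with all four marker steps will enter the analysis. We will match loading rates between versions, computing each as retraction speed multiplied by the slope of force against piezo displacement immediately before rupture. Detachment forces will be summarized by medians and upper percentiles, since maxima depend on event counts. A molecule that detaches while folded will count as surviving only up to its detachment force. We will claim protection only over the loads that accepted tethers actually reach.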